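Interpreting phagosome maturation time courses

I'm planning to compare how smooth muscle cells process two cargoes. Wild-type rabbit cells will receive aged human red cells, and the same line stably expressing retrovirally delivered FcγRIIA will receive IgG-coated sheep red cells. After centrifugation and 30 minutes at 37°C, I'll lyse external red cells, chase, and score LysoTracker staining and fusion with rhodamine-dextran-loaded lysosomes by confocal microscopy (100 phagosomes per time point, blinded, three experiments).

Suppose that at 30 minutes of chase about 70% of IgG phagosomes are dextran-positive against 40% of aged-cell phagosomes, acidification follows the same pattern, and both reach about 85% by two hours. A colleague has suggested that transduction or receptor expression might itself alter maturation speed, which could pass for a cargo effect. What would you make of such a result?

My first thought is that cargo and cell line do change together here, so I need to ask how much the engineering could contribute. To explain 70% against 40%, it would have to speed up lysosomal delivery substantially, whatever the cargo. Stable retroviral expression does not usually do that, particularly in a pooled population where insertion effects average out. FcγRIIA signals mainly when clustered by IgG, so any acceleration it gives an IgG phagosome is part of the pathway being compared. The shared 85% plateau also shows that both lines have competent, well-labelled lysosomes, although it cannot prove equal rates. I would worry more if the line were a single clone with altered growth or morphology.

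Next I wonder about the clock. Phagosomes can be anywhere from zero to 30 minutes old when the chase starts, and if aged cells are engulfed later in the pulse, theirs will be younger. Centrifugation aligns contact and lysis stops further entry, so the difference in average age is probably a matter of minutes. That could add to the gap, but explaining all of it would probably require the two cargoes to enter near opposite ends of the pulse. Human red cells are also larger than sheep cells, which I would treat as part of the cargo difference when wording the conclusion.

I would take the result largely at face value: phagosomes containing IgG-coated cells acidify and fuse with lysosomes sooner, while those containing aged cells lag but reach the same extent by two hours. I would describe this as a difference between the two cargoes and their uptake routes, without assigning it solely to the ligand. Giving aged cells to the FcγRIIA line would answer the colleague directly, and I would expect it to show the same slower course, near 40% at 30 minutes.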